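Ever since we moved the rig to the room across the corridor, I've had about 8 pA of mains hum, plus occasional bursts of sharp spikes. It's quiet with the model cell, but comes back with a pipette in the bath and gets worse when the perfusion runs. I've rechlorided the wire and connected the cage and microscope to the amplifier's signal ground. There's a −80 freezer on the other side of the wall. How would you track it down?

The hum is most likely coming in through the perfusion lines, which act as an aerial that the model cell never sees. The spikes may be a separate problem from the freezer's compressor.

With a pipette in the bath, watch the mains peak on a live spectrum and physically remove the inlet and outlet from the chamber. If the hum goes, reconnect them one at a time. Break the fluid path with drip chambers, shorten the tubing, bring reservoirs inside the cage, and shield what remains outside with grounded foil. Try gravity feed with any pump, valves and heater unplugged.

If the hum persists without tubing, check the bath electrode's connection and any agar bridge, and clean up salt creep that could form a second ground. Then unplug the lamp, camera and manipulators in turn, and switch off the room lights. Run the rig from one outlet, with one ground lead per component.

For the spikes, note whether bursts coincide with the compressor starting or stopping. If so, use a different mains circuit, add ferrites, and move the rig away from that wall. If they follow suction slurps or bubbles instead, adjust the outlet.

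If nothing helps, have facilities test the new room's earth. A Hum Bug can remove residual hum, but won't fix spikes.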